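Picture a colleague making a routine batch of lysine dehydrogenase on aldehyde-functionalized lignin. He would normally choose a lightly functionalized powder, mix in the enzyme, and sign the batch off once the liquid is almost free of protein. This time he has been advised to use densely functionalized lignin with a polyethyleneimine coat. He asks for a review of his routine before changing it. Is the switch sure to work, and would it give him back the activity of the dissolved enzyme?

He can count on a large improvement, though recovery will stay well below the free enzyme's activity. For lysine dehydrogenase on this kind of lignin, dense aldehydes give roughly thirty times the activity of sparse ones, and polyethyleneimine adds another two- to threefold. His sign-off misses the difference because nearly all the enzyme binds at either density. The cause is unsettled, but the benefit does not depend on knowing it. He should coat lignin of about 1.5 mmol/g aldehyde with polyethyleneimine, bind the enzyme, and approve batches by the activity of the washed solid.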